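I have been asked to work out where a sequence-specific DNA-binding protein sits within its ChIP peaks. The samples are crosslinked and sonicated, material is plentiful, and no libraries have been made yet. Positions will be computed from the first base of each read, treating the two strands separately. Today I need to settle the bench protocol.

Most people would reach for on-bead tagmentation, expecting Tn5 to cut nearer the protein. It actually worsens resolution, because both strands' 5′ ends land on both sides of the site and longer fragments can be favored. I need the sonicated ends, which bracket the crosslink. So I will shear short, immunoprecipitate, elute, reverse crosslinks, purify, end-repair, A-tail and ligate adapters before PCR. Each site is then (forward mode + reverse mode)/2. Few factors have been examined, so I will confirm forward-left, reverse-right lobes around isolated motifs.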